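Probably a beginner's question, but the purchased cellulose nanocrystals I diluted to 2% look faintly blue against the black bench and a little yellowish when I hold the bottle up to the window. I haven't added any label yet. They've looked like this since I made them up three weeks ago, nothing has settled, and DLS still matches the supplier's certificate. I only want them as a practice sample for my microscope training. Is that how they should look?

Yes, that's just how they should look. The tiny crystals scatter blue light more strongly than red, so you see scattered blue against the dark bench and the remaining yellowish light when looking through the bottle. With no settling and matching DLS, they're fine to use.

Keep the stock capped in the fridge, without freezing, and dilute a little for each session, as 2% is far too concentrated to show separate particles. If your training is on TEM:

1. Dilute to about 0.001 to 0.01% in pure water.
2. Put 5 µL on a glow discharged carbon grid for a minute, then blot.
3. Negative stain with 2% uranyl acetate or your facility's substitute, blot and dry.

Expect slender rods, typically 100 to 200 nm long, with a few lying side by side.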